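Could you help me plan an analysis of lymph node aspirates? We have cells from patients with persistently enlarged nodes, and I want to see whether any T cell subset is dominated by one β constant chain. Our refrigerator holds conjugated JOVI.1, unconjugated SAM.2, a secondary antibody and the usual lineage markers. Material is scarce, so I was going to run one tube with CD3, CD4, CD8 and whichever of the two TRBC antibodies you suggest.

A T cell that fails to stain for one constant chain does not necessarily carry the other. It may be weakly stained, be a γδ cell or belong to a tumor that displays neither chain. TRBC1 staining alone can also create spurious dim subsets in patients without T cell cancer. You therefore need both chains in one tube, with a TRBC2 stain you have validated.

1. Choose the reagent by its separation. Used indirectly, SAM.2 can sometimes miss a third or more of TRBC2+ cells, which could suggest a false TRBC1 excess. JX1.1 and KFNM can both separate well. Experience differs between laboratories, so try your candidates on healthy blood before using any aspirate.
2. Combine anti-TRBC2 with conjugated JOVI.1, CD3, TCRγδ, a viability dye and your subset markers. Check that the mixture does not weaken JOVI.1 and that any secondary recognizes only the anti-TRBC2 antibody.
3. Select live, single lymphocytes that are CD3+ and TCRγδ−, and plot TRBC1 against TRBC2.
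4. Validate on several healthy donors. You want two distinct clusters, roughly 1–2% double positives and no more than about 3% double negatives. The TRBC2+ and TRBC1-negative percentages should agree within a few points.
5. If healthy cells show many double negatives despite crisp TRBC1 staining, improve or replace the TRBC2 stain. Do not drop those cells and divide by the single positives, because you would be discarding mostly TRBC2+ cells.
6. Run the aspirates with the validated panel. Calculate 100 × TRBC2+ αβ T cells / all αβ T cells, do the same for TRBC1, and repeat within each subset.
7. Keep double negatives in the denominator and list them separately. Refer any distinct population lacking both chains or surface CD3 for hematopathology review.

If validation fails, do not substitute the TRBC1-negative fraction in these patients. That estimate is reserved for healthy cells with two clean TRBC1 peaks.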